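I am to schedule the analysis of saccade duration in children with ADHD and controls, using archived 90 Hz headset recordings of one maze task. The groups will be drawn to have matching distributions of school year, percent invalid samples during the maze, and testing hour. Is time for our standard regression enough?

I'm comparing a derived quantity across groups that often record differently, and an error that falls unevenly can look like a finding. Coarse electrode grids do this, inflating brain-wave speed most where the waves are most complex. My equivalent would be restless children losing more samples, which probably abbreviates their saccades. With unequal loss, however modest, I'd need a second fit including it as a continuous covariate.

These groups, though, will have the same distribution of loss over the very task I'm analysing. Neither has an excess to drag its mean down. I'll book the standard job: one mean per child, a regression on group, age and sex, and the group estimate with its interval.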